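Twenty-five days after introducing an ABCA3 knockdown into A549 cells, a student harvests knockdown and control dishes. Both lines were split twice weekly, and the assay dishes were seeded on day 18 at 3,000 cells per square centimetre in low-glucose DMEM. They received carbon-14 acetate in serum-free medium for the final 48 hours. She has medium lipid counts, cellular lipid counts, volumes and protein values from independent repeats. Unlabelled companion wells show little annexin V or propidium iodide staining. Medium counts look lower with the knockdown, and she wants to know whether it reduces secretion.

**Question 1. When does a late harvest undermine this measurement, and does it here?**

The trouble arises when A549 cells stay in one dish for weeks without passage. In DMEM, their lipid secretion per unit protein is highest about a week after seeding, and phosphatidylglycerol synthesis has nearly vanished by day 25, probably through crowding stress. Such cultures may stop dividing, store lipid and regain surfactant protein A even as many cells die.

Her 25 days, however, are counted from the knockdown. The cells were split regularly and plated sparsely on day 18, so the harvested cultures were seven days old. That is a suitable age, and she can analyse them as usual.

**Question 2. How should she calculate and compare secretion?**

First, she subtracts the counter background from each medium lipid extract and divides by the volume of medium extracted, giving counts per millilitre.

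Second, she multiplies by the total volume of medium in the dish.

Third, she divides by that dish's cell protein, since a dish with less biomass could give lower counts without any secretion defect.

Fourth, she averages replicate dishes within each repeat and calculates the ratio of knockdown to control.

Fifth, she summarises those ratios across the independent repeats with a confidence interval. If she has cell numbers, she checks that the trend also holds per cell.

Finally, she expresses total cellular lipid counts per unit protein, to see whether labelling changed as well.

**Question 3. What may she conclude if the difference remains?**

She can report that the knockdown line released less labelled lipid per unit protein over 48 hours. The low staining makes leakage from dying cells an unlikely explanation. Similar cellular labelling in both lines would point towards reduced export, whereas lower labelling would suggest that reduced synthesis contributes. She has no reason to repeat the experiment on an earlier schedule.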